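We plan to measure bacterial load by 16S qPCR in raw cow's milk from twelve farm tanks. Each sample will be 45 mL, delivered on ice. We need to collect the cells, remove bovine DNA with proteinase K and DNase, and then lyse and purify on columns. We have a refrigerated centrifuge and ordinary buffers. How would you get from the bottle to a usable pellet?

Start by asking what else will come down with your cells. When you concentrate something scarce, abundant material can pack around it, and a substance that disperses readily in suspension may be much harder to remove from a compact mass.

In milk, that material is casein. Spinning untreated milk makes a clot of casein and bacteria, and the leftover protein probably interferes with proteinase K during host depletion. EDTA disperses casein, but briefly treating the pellet gives three- to fourfold less 16S signal than treating the milk. Your tanks would look cleaner than they are.

So add the EDTA before the first spin. Mix each 45 mL sample with 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE, giving 30 mM. Spin at 13,000 × g for 20 minutes at 4 °C, and check that the pellet isn't clotted. Remove the fat and all but 1 mL of supernatant, resuspend, and spin at 16,000 × g for one minute. Take that pellet into host depletion in 100 µL.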